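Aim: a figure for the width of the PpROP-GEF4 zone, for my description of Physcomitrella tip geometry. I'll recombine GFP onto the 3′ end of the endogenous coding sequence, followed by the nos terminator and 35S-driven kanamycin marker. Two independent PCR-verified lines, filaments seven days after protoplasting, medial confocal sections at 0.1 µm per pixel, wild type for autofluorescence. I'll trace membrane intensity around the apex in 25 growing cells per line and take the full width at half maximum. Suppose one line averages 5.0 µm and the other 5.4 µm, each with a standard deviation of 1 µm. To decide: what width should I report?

If your width turned out wrong despite correct PCRs, low autofluorescence and two agreeing lines, the cause would have to be something both lines share. The obvious candidate is the construct. GFP could affect the protein, while the nos terminator and neighbouring 35S cassette could change its abundance, and both lines would reproduce the error.

To matter, though, that would have to change the shape of the profile or of the tip itself. You keep the native promoter and locus, and the full width at half maximum is unaffected by simply scaling the brightness. Expression would need to change enough to saturate apical binding sites or disturb ROP signalling, which is much more a concern with strong overexpression than with this kind of knock-in. A substantial polarity defect should also show itself as swollen or slow tips beside the wild type you are already imaging. Nothing you describe suggests that, and you are measuring growing cells, so I consider a large bias unlikely.

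The other shared step is the imaging. Confocal blur of roughly 0.25 to 0.3 µm, added approximately in quadrature, broadens a 5 µm zone by only about 0.01 µm. You have about 50 pixels across that width, and a medial section is the right plane for following the membrane around the dome, so optical error should be small against the 1 µm spread between cells.

Your lines also agree reasonably well, since each mean has a standard error of 0.2 µm and their 0.4 µm difference is only about 1.4 times its own standard error. I would report a width of about 5.2 µm, with a standard deviation of 1.0 µm, from 50 cells in two independent lines averaging 5.0 and 5.4 µm. Describe it as the full width at half maximum of endogenously tagged PpROP-GEF4-GFP, measured along the apical membrane in medial sections.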